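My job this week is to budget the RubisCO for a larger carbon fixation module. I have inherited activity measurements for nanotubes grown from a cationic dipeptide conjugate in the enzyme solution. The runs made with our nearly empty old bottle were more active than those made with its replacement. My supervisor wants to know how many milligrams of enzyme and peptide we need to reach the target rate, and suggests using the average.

I should remeasure with tubes assembled first, pelleted, resuspended in fresh buffer, and only then given enzyme. Free monomer can inhibit RubisCO, whereas finished tubes bind it with little harm. The old powder may have partly assembled, so averaging would build an accident of storage into the budget and could overstate the scaffold needed roughly tenfold. Few peptides have been examined, so I will check ours by comparing buffer, fresh peptide, and an equal amount of isolated tubes. Then I will divide the target rate by the new activity per milligram of scaffold and scale both ingredients accordingly.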